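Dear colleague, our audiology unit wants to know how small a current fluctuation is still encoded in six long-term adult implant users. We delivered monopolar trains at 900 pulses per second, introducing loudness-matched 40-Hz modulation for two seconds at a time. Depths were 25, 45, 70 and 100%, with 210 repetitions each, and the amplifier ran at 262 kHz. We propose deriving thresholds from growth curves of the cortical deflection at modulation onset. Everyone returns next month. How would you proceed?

In implant users, activity locked to a 40-Hz envelope commonly persists at depths where the onset deflection has disappeared. That deflection tends to need full modulation, so your curves might rest on one real point and yield exaggerated thresholds or none. Measure the sustained activity, called the steady-state response, in your existing trials.

Use next month's visit to establish that it comes from neurons, as stimulation artifact shares its frequency. Present 100% modulation at 34, 37, 40 and 43 Hz for five minutes apiece. In all recordings, reference the mastoid opposite the implant to Cz and, before filtering, replace −100 to +900 µs around each pulse onset by linear interpolation. Calculate delay as the slope of unwrapped phase lag (degrees per hertz) over 360. Accept roughly 0.03–0.05 seconds, and treat contaminated users, whose delay approaches zero, as unmeasurable.

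For accepted users, extract each clean modulated segment's complex 40-Hz coefficient and run Hotelling's T² by depth. The lowest depth with p < 0.05 is an upper limit on encoding threshold. Evidence linking this to perception is lacking, so add behavioral testing if that matters.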